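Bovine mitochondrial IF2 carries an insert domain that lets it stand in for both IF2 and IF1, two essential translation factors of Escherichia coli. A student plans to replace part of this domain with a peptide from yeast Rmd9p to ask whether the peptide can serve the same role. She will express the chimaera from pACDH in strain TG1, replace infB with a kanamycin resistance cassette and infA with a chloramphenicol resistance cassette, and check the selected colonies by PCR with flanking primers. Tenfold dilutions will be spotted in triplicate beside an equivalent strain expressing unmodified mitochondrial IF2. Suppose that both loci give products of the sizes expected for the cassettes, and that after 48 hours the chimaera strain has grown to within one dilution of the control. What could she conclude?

Because IF1 and IF2 are essential, growth demonstrates complementation provided that both native genes are gone. Selection against an essential gene can recover cells with a duplication, one copy taking the cassette while the other remains intact. However, spontaneous duplications usually span many kilobases, whereas infA is only about 220 base pairs long. A retained copy would almost always keep both primer sites and give a short, readily amplified wild-type band beside the cassette product. Escaping detection would require a much rarer rearrangement that preserved expression while losing a primer site. Cassette-sized products alone therefore make this unlikely, and PCR with internal primers could close the remaining gap.

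The selection agents also deserve thought, since kanamycin and chloramphenicol both act on translation. Their resistance enzymes inactivate them, and the equivalent control carries the same cassettes. Residual drug might slow growth slightly, but it would not plausibly replace an essential initiation factor.

Finally, plasmid expression and a 48-hour incubation can let a less efficient factor catch up. Agreement within one tenfold dilution could conceal a slower doubling time or a severalfold plating defect. This limits claims of equal efficiency, but an inactive protein would not support growth, and rare suppressors arising in the spotted culture would fall several dilutions short.

She could conclude that the chimaera supports E. coli growth in place of both IF2 and IF1, with plating efficiency within roughly tenfold of the control. The Rmd9p peptide can thus substitute for the replaced segment in this protein. Whether it supplies specific contacts, acts as a spacer or replaces a dispensable stretch is a further question, which deletion and scrambled-peptide variants would address.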